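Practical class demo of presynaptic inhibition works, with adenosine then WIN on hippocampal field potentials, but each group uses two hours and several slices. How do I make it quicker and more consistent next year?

Drop WIN from the live experiment. It takes tens of minutes to act, barely washes out and sticks to tubing, so it probably accounts for most of the time, the extra slices and the variation between groups. Adenosine alone makes the point and reverses well enough to reuse the slice.

Have students record ten minutes of baseline, five to ten in 50 µM adenosine and ten to fifteen of washout. Use paired pulses 50 ms apart every 20 seconds, at about half-maximal strength. The fEPSP slope should fall while the paired-pulse ratio rises and the fibre volley stays put, which gives them evidence for reduced release in about 40 minutes.

For consistency, have one experienced person cut all the slices and let them recover for at least an hour. Get a demonstrator to find a stable response in CA1 stratum radiatum before the class arrives, make one batch of drug solution, and run every rig at about 3 mL/min and 30 °C with short tubing. Keep a few spare slices and a good recorded dataset for any group that gets stuck.

If you want a second receptor, 5 to 10 µM baclofen acts quickly and is reversible. To show receptor specificity instead, reapply adenosine and reverse it with 100 µM theophylline. If cannabinoids must stay on the syllabus, hand out this year's WIN recordings to analyse during washout.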